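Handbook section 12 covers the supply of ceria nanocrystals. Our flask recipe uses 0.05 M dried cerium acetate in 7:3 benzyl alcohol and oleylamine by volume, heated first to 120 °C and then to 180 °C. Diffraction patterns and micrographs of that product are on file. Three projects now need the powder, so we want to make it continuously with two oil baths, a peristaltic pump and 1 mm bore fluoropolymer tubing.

Ordinarily you would pump the mixture alone, but it clogs hot tubing.

1. Merge precursor (2 mL/min) with water (1.5 mL/min) in an unheated T-fitting to form droplets.
2. Use 3 m each at 120 °C, at 180 °C and for cooling. Let the water boil, because steam apparently sweeps the droplets along.
3. Omit the back-pressure regulator, since suppressing boiling may remove that protection.
4. Secure the outlet in a vented receiver behind a hood shield, because it can spit.

Expect uniform crystals, batch-like in shape but larger, at roughly twentyfold output.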